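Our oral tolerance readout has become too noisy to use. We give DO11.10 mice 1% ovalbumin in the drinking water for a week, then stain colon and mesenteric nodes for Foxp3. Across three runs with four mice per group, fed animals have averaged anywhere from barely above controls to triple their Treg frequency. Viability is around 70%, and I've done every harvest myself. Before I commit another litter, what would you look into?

My first suspect is the mice, if they're Rag-sufficient. Endogenous TCR alpha chains let DO11.10 cells respond to flora and self antigens, giving each animal its own Treg background, especially in the colon. Check the genotype and, if you stained with KJ1-26, regate your old files on clonotype-high cells. Substantial, scattered Foxp3 frequencies in the control nodes would support this explanation.

Rag-deficient DO11.10 mice have few Tregs in the nodes, so induction is much easier to see there. Their gut Foxp3 frequency can exceed wild type without any ovalbumin, though, probably through cross-reactive food or microbial antigens. Not every lab sees this, so check each tissue in your untreated mice. If it's high, put both groups on a purified casein diet, ideally before weaning, which should lower it without abolishing it.

Next is the tissue. Fed ovalbumin is mostly taken up in the small intestine, so I'd harvest that lamina propria, with Peyer's patches removed, alongside the mesenteric nodes. If your existing node data are tighter than the colon data, sampling or gut background is probably part of the trouble.

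Third is the dose, particularly if whole cages or runs move together. Use one ovalbumin lot, replace the solution every day or two, weigh the bottles, and spread each group over at least two cages. If intake varies, gavage 20 to 50 mg daily for five days.

Viability of 70% is reasonable for colon, so I'd only blame the digest if Treg frequency tracks viability or yield. Nodes should be nearer 90%, and if they aren't, keep them cold and process them first. Use a fixable viability dye and add counting beads to get numbers as well as percentages.

Before committing a litter, I'd do that reanalysis, then pilot three fed and three control mice, Rag-deficient if you can get them. If you only have Rag-sufficient animals, or the background stays high, transfer one to two million sorted, dye-labelled naive cells (CD4+ KJ1-26+ CD25-negative CD62L-high) into BALB/c recipients. Start feeding the next day and read Foxp3 in donor cells five to seven days later. Every recipient then starts with the same pool of cells, and you only spend a few donors.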